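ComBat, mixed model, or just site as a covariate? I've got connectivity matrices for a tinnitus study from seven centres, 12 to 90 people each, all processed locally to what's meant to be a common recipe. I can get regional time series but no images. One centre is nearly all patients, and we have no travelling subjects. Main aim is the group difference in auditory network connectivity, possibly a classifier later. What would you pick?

I'd use site as a fixed covariate for the group difference and keep ComBat as a sensitivity check. That estimates the effect within centres, whereas a random site intercept can let site differences leak into it. No method can separate tinnitus from scanner in the centre with almost no controls.

1. Get the time series and each centre's actual settings, especially atlas, filtering, global signal regression and censoring, since common recipes drift. A listed step may not have run, so plot each centre's power spectra using its own TR. Band-passed series should show little power above the upper cutoff, typically 0.1 Hz. If centres differ, request unfiltered series and apply one filter to all. Rebuild the matrices identically, and request motion summaries.

2. Define one primary outcome, such as mean Fisher z within the auditory network. Model group, site, age, sex, motion and, if available, hearing loss, using HC3 standard errors because variance will differ by site.

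3. Plot each centre's effect and refit leaving out each in turn, particularly the unbalanced one. A mixed model with random group slopes suits generalising to new centres, although seven gives only a rough estimate of heterogeneity.

4. For edgewise analyses, ComBat helps with scale differences. Preserve group and the covariates, and keep site in the final model, as unbalanced designs can otherwise inflate significance.

For the classifier, hold out whole centres and fit any harmonisation on training data only, never using test diagnoses. Standard ComBat cannot handle an unseen site, so start without it, and omit the patient-heavy centre so that scanner cannot stand in for diagnosis.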